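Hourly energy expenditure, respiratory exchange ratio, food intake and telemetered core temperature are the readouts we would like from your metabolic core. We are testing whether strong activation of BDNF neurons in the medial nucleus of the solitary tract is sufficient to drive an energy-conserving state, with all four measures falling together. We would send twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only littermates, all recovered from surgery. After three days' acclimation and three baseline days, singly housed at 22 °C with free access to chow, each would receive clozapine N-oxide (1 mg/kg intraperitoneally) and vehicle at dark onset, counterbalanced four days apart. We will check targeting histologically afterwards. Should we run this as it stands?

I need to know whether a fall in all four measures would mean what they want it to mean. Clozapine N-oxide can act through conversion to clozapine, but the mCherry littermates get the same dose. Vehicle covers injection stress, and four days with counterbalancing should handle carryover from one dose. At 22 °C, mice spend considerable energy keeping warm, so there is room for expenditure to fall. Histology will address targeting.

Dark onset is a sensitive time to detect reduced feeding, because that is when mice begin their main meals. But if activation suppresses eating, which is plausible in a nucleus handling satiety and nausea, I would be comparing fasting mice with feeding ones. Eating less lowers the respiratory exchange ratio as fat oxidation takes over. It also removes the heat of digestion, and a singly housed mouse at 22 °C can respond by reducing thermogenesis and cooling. Whether that is a problem depends on what they intend to claim. They are asking if strong activation is sufficient to bring all four measures down together, and reduced eating is one of the four. If some of the cooling follows from missed meals, it is still a consequence of activating these neurons. They make no claim that each measure is controlled separately, so free access to chow is the right condition, and it is needed to measure voluntary intake at all.

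The dose fits the same aim. At 1 mg/kg, clozapine N-oxide should drive hM3Dq strongly. Broad metabolic suppression would muddy a claim about appetite in particular, but here it is the predicted outcome. The prediction can also fail, because intake and exchange ratio might drop while expenditure and temperature hold. Hourly calorimetry and telemetry will show which happens, along with the depth and duration of any fall, and twelve mice per group, each with its own vehicle session, should resolve a substantial response.

I would run it as it stands. The test is whether the change from vehicle to clozapine N-oxide is more negative in the hM3Dq mice than in their mCherry littermates, for all four measures over the same hours.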